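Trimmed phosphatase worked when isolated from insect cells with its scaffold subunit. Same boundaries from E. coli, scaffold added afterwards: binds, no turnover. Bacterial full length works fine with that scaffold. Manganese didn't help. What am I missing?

Most likely the trimmed phosphatase needs the scaffold present while it folds or loads its metals. In insect cells it had that help, whereas in E. coli it may settle into an inactive state that still binds. Since bacterial full length works, the removed region probably does the same job, and your scaffold prep is fine. Added manganese often won't repair a wrongly formed site.

I'd coexpress the trimmed enzyme and scaffold in E. coli, inducing with about 0.1 mM IPTG overnight at 16 to 18 °C. If it's a PPP family enzyme, put 1 mM manganese chloride in the medium, keep manganese in the purification buffers and avoid EDTA. Tag the phosphatase, isolate the complex by gel filtration, and assay it beside the version mixed afterwards. Meanwhile, run your existing material over that column, because soluble aggregates can look convincing in a pull-down.

The second possibility is that insect cells supplied something the trimmed form needs, such as another subunit or a modification. The third is that the activity belonged to an endogenous insect phosphatase, since conserved scaffolds can pick up host catalytic subunits. In that case your truncation may never have worked. Mass spectrometry of the insect prep can reveal either, but the decisive control for contamination is a catalytically dead version of your truncation purified the same way. Any remaining activity comes from something else.

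For a quick test today, compare bacterial trimmed and full-length enzymes on pNPP or DiFMUP, with and without scaffold and with fresh reducing agent. If the truncation turns over a small substrate, its active site is intact, and I'd look for a missing factor that helps it recognise your real substrate. If only full length works, folding or metal loading remains the favourite.

Should coexpression fail, add back 10 to 20 residues at each trimmed end, or stay with insect cells once the dead mutant has shown that the activity is yours.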